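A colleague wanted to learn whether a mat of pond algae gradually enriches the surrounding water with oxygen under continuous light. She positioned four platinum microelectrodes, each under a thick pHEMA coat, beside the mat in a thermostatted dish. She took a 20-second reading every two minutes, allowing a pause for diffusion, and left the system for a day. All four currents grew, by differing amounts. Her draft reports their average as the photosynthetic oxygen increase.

The recording cannot yet support that conclusion. Her schedule delivered over 700 pulses per electrode, enough to raise the current under thick pHEMA by well over half without any extra oxygen. The diffusion pause deals only with depletion. Unequal gains are also consistent with pulsing drift, and they make a single correction unreliable.

She should recheck the electrodes in air-saturated water, remembering that fouling could offset some of the gain. The essential change is to repeat the day with fresh sensors and fewer readings. The maximum count is the acceptable drift divided by the gain per pulse. At approximately 0.1% per pulse, a 2.5% limit gives 25 readings, or about one an hour. That is adequate for a gradual trend behind such a slow coating.

Because the gain per pulse is poorly established, she should also run at least three sensors hourly in protein-free buffer at constant oxygen and temperature. If they exceed her limit, she should space the readings further apart. An increase clearly beyond the controls can then be reported as oxygen.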